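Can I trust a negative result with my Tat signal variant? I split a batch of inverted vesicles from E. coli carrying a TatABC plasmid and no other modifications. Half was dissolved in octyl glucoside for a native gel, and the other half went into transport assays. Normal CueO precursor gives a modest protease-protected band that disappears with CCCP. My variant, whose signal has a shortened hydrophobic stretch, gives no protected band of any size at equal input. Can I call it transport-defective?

Yes, that is the reasonable reading under these conditions.

A blank Tat assay can mislead when the assayed vesicles were rebuilt from a detergent extract or purified proteins. Such vesicles lack enough MPIase, a glycolipid that seems to bring precursors to the membrane, and even good substrates fail until it is fused back in. In your experiment, however, the octyl glucoside touched only the half used for the native gel. The assayed half kept its original membrane, and its energy-dependent uptake of normal CueO shows that it works. There is no reason to add any lipid.

Finish the comparison in the ordinary way. For each substrate, add up the protected precursor and mature bands, divide by input, and correct for the fraction loaded. Include a twin-lysine signal as background, and check that detergent during digestion removes the normal CueO band. Repeat with an independent vesicle batch, then report the variant as below your detection limit. Since the positive signal is modest, a little residual transport could go unseen.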